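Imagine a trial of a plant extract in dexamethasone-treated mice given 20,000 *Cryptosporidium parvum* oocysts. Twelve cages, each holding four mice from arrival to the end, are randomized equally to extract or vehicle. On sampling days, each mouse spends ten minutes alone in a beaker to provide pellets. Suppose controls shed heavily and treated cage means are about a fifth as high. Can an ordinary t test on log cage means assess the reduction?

Blaming the low counts on isolation would wrongly discard this result. Shedding falls in this model when mice are housed singly, whereas these live in fours, and both arms make the same brief beaker visits.

Repeated counts average to one value per mouse, and four mice average to one per cage. Cages were randomized, so each arm supplies six independent values. Thus t = d/(s√(2/6)), with ten degrees of freedom, where d is the difference between arms in log cage means and s is their pooled standard deviation.

Run the test, and attribute a clear reduction to the extract.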